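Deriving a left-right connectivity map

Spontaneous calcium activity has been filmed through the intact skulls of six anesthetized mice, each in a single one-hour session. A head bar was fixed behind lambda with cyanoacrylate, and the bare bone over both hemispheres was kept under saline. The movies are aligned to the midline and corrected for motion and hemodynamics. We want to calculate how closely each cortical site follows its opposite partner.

Model each pixel as F(t) = aS(t), where S is cortical fluorescence and a is transmission. For steady, appreciable transmission, a cancels in ΔF/F.

Defects in self-setting glue over cortex can push a toward zero, leaving noise and spoiling both members of a pair. That motivates using UV-cured adhesive, which allows correction before hardening. Here, only saline covers the field, so that failure cannot arise.

Therefore, compute the ordinary correlation, r = cov(L,R)/(σLσR), from mirrored ΔF/F traces L and R. Skull clarity varies between labs, so confirm that vessels stay visible throughout.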